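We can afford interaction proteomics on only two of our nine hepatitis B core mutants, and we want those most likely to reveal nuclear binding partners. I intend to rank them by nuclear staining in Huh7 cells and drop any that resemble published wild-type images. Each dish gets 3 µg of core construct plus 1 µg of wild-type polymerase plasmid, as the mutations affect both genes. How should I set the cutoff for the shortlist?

Change the transfection before choosing a cutoff. At 1:3, polymerase can keep core in the cytoplasm, so you might discard good candidates. Bring it under one-fifth of the core plasmid mass, for example 0.5 µg plus 3.5 µg throughout. This limit is only a rule of thumb, so image each mutant without polymerase before rejecting it. Replace the published images with your own wild type at the same dose and time, stained with the same antibody, because normal core can also be nuclear. Shortlist mutants that express comparably and exceed that baseline under both conditions.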